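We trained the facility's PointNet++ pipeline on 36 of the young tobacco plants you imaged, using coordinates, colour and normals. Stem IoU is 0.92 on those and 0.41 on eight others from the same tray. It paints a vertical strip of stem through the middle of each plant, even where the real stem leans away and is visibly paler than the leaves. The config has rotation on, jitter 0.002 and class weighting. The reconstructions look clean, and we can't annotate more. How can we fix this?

The network has probably learned that stem means "near the central axis". Rotation about the vertical preserves that shortcut, and 0.002 jitter barely disturbs it. To confirm, shift a training plant sideways after normalisation and see whether the strip stays behind.

- Try much stronger coordinate jitter in training, comparing standard deviations of 0.02, 0.04, 0.08 and 0.12 of plant height, with clipping off. Keep colour and normals intact so they become the dependable cues. Don't reject a setting because the plants look ruined.
- Separately, try horizontal shifts of about 0.2 of the plant radius and tilts up to 30 degrees, after centring, rotating the normals too.
- Check that colour reaches the model by shuffling it at inference. Unchanged predictions mean it's dropped or ignored.

Judge by stem IoU on unjittered validation plants, expecting training IoU to fall. If the strip persists, train on random off-centre crops and remove absolute XYZ from the features, keeping local offsets.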